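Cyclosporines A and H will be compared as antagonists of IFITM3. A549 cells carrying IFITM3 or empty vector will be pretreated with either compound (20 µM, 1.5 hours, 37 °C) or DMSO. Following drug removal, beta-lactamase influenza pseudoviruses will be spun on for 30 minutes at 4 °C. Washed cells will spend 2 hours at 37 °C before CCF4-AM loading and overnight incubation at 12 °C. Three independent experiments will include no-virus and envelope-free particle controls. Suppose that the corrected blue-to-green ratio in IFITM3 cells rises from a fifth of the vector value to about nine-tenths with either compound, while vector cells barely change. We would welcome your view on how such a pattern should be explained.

Let's start with what turns a cell blue. Beta-lactamase has to reach the cytosol and cleave dye that the cell has de-esterified and retained. Enzyme inside an unfused particle in an endosome is separated from that dye, so the ratio normally reports fusion. The 12 °C incubation allows cleavage while largely stopping further entry.

Could 20 µM cyclosporine injure cells and fake a rescue? It is a substantial dose, but exposure lasts only 1.5 hours. Dead or leaky cells lose the dye, and we would expect general injury to disturb the vector cells too. To explain a 4.5-fold rise, damage would have to release enzyme almost exclusively in IFITM3 cells and happen to stop near the vector value. Envelope-free particles provide a further check on nonspecific delivery, and similar dye loading across treatments would make injury very unlikely.

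We might also wonder about dye retention, since cyclosporines inhibit efflux pumps. However, the drug has been removed, the measurement is ratiometric, and both lines should be affected. A general boost to entry could hide in vector cells if their signal were saturated, but that would require near-complete dye conversion, which we can check in the raw ratios. It is not the likeliest reading.

Now imagine that neither drug antagonised IFITM3. We would expect both lines to shift roughly together, leaving IFITM3 cells near a fifth of vector. Instead, about seven-eighths of the gap closes.

We should therefore read this as both compounds largely relieving IFITM3's block on influenza fusion, with an effect that outlasts washout long enough to cover entry. Because cyclosporine H has little cyclophilin-binding or calcineurin-inhibiting activity, those classical targets are unlikely to be responsible. The assay cannot tell us whether IFITM3 is relocated, degraded or inactivated in place, which would take imaging and a blot, and a single dose cannot establish equal potency.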